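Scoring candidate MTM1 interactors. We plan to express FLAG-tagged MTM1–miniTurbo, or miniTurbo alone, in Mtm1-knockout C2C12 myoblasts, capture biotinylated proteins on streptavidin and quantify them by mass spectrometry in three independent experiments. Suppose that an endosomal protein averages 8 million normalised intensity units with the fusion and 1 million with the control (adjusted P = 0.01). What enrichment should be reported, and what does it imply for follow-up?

Let's follow the fusion inside a myoblast. It moves between cytosol and membranes, and once biotin arrives it marks nearby proteins. Those marks are covalent, so they survive washing and lysis even when contacts break. We therefore measure encounters accumulated in the living cell.

Could the attached ligase make MTM1 behave abnormally? To mislead us, it would have to redirect the protein or leave endosomes substantially altered. That is possible, but nothing here suggests it, and an endosomal neighbour fits a phosphatase acting on endosomal PI3P. The knockout also removes competition from untagged MTM1.

Our control cells still lack MTM1, so might they simply contain less of this protein? We would need a roughly eightfold abundance difference to explain the whole signal, which is unlikely and easily checked in input lysate.

We should report eightfold enrichment over miniTurbo alone, a log2 fold change of 3, with adjusted P = 0.01. That makes this a good candidate for proximity to MTM1 in myoblasts, without establishing direct binding. We would take it forward to colocalisation and co-immunoprecipitation, checking fusion localisation and rescue along the way and remembering that transient partners may not co-precipitate.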